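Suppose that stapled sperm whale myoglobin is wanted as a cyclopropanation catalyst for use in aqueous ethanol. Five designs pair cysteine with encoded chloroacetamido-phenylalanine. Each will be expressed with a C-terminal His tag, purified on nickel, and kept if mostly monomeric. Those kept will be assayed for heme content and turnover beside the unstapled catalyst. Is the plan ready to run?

A staple can cost activity, but the turnover assay will reveal that. Less obvious is that candidates are eliminated after a purification during which they may still react. Any such screen tests the candidate and its preparation together, and tends to charge the faults of both to the candidate.

Here the preparation has a known fault, although its cause is unknown. Myoglobin bearing this electrophile can form dimers and oligomers when His-tagged and nickel-purified, even if the staple is well placed. A useful catalyst could therefore be discarded before it ever meets substrate.

The plan should start from untagged genes. Lyse the cells in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0, capture the protein on SP Sepharose, and elute with a gradient to 500 mM NaCl. Pool the full-length fractions, concentrate them, and incubate overnight near pH 8.5 to encourage stapling. Exchange into 50 mM potassium phosphate, pH 7.0, and apply the monomer criterion to that material.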